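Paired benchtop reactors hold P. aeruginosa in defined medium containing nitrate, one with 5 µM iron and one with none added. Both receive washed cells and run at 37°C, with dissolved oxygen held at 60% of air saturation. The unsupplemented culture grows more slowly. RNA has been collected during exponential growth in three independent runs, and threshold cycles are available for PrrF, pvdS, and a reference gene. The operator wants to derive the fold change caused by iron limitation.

A hasty verdict would reject these samples because nitrate, omitted iron, and slow growth occur together. That combination is troublesome when cells depend on nitrate respiration without oxygen. They can then nearly stop growing while scarcely inducing PrrF or pvdS, possibly because that metabolism needs so much iron. Adding the Fe(II)-binding protein calprotectin to replete medium is the alternative in that setting, though outcomes vary by laboratory and need local checking.

These reactors, however, stay at 60% of air saturation. The cells are respiring oxygen, so omission is an appropriate treatment and the ordinary calculation applies.

1. Begin with the biology. As available iron falls, repression by the regulator Fur relaxes, and PrrF and pvdS RNA accumulate. Reverse transcription turns each RNA into a proportional starting amount of template, N.
2. Model the amplification. If product doubles every cycle, it reaches a fixed threshold T when N × 2^Ct = T. Therefore, N = T × 2^(−Ct). Confirm near-doubling with a dilution series for each primer pair.
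3. Remove differences in input. Dividing target by reference gives a quantity proportional to 2^(−ΔCt), where ΔCt is the target Ct minus the reference Ct. Verify that the reference is stable across conditions and that controls lacking reverse transcriptase show negligible signal.
4. Compare the reactors. For each run, ΔΔCt is ΔCt without added iron minus ΔCt with iron. The threshold constants cancel, leaving fold change = 2^(−ΔΔCt).
5. Combine the runs. Average the three ΔΔCt values, calculate a confidence interval on that scale, and convert the mean and limits to fold changes.

Finally, check that both transcripts rose while the cultures were growing. If they did, report the values as the aerobic iron-starvation response. The presence of nitrate gives no reason to repeat the work with calprotectin.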